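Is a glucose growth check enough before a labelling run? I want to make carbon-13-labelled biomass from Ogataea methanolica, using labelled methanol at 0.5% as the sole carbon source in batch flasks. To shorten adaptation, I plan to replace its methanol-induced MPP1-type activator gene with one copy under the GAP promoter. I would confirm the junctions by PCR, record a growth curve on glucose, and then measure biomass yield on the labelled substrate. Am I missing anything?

Run the growth curve on unlabelled methanol, beside the parent, before you open the expensive bottle.

Your design makes GAP the only source of a normally induced activator. In Komagataella phaffii and Candida boidinii, one such copy of MIT1 or MPP1 delivers too little on methanol. The first yeast grows slowly and the second does not grow, yet both can look healthy on glucose or ethanol. Whether O. methanolica follows them is something your own flasks will have to show.

1. Keep the parent, with its one native-promoter copy, as the control.

2. Choose two or three independent transformants and measure their copy number, for example by quantitative PCR. Correct junctions alone can miss tandem insertions.

3. Wash the starter cells and inoculate all strains at equal density into your labelling medium, with ordinary 0.5% methanol as the only carbon source. Use the flasks, temperature and shaking planned for the real run.

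4. Follow growth for several days, and measure biomass per amount of methanol supplied, since that sets your cost.

5. If the transformants lag, add a copy, verify it, and repeat the comparison. Two copies give normal growth in K. phaffii, while three still leave C. boidinii slow, so I would not count on any particular number working for you.

6. If they continue to lag, return to the native promoter.

Also consider whether you will want to tune expression through methanol concentration. In those two yeasts, dihydroxyacetone synthase expression normally peaks at around 0.1% methanol. GAP-driven strains lose that pattern even with extra copies, while one native-promoter copy preserves it.

For this run, give the labelled methanol to an engineered clone only if it at least matches the parent in growth and yield. Otherwise, label the parent.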